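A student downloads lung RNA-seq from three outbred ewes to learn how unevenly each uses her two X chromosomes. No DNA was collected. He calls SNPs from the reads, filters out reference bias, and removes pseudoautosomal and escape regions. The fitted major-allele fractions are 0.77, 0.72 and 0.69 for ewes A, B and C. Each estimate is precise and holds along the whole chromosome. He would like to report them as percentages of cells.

Question 1. Why is it too early to report percentages of cells?

He has shown only X-linked allelic imbalance. Some public samples are also imbalanced on autosomes, which X-inactivation cannot explain. Precision, uniformity and bias filtering do not exclude this. Pooling, contamination and chimerism are plausible but unproven causes.

Question 2. What must he do for each ewe?

He must repeat his calling, filtering and fitting, with unchanged thresholds, on the two autosomes most similar in size to the X. He folds each reference fraction r to x = max(r, 1 − r), then fits Normal(x; μ, σ) + Normal(x; 1 − μ, σ) to at least ten SNPs per chromosome. A μ of 0.60 or higher on either autosome disqualifies the sample. The rule is empirical, so he should check that sheep samples generally give 0.50–0.60.

Question 3. Suppose both autosomes fail in A, one fails in B, and neither fails in C. What can he conclude?

Sample A is excluded for global imbalance. Sample B is also excluded, because whatever affects that autosome might affect the X. In C, roughly 69% of sampled cells share an active X of unknown parental origin, although X-specific artifacts remain possible.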